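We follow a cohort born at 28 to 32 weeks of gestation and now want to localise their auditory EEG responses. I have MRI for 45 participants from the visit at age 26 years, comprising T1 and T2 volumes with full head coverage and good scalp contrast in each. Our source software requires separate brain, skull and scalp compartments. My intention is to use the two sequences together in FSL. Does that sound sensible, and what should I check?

Yes, the standard Betsurf run with T1 and T2 suits these data. Had you been using scans taken in the weeks after birth, I would have advised finding the outer scalp from T1 alone, since T2 can degrade that surface in neonates, perhaps through weak scalp contrast. What counts is age at scanning, however. Your participants were 26, with mature heads that show clearly on both sequences, so their early birth is no reason to drop an image. You also need to distinguish skull from cerebrospinal fluid, which is easier with T2 because both are dark on T1.

Begin by screening for movement artefacts. Next, run BET with the `-A2` option to supply the T2 and obtain the inner skull, outer skull and scalp meshes. Verify that the two volumes have aligned, then page through each participant's overlays, paying attention to the sinuses and skull base. Repair any holes or intersecting meshes. Once they pass, assign conductivities, align the electrodes and compute the forward model in the usual way.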